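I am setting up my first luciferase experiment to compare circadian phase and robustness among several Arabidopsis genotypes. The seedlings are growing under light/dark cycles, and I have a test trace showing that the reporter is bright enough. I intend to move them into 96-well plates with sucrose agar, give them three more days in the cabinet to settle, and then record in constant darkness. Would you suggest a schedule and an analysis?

Drop the settling days. Although they sound helpful, each light/dark cycle in the wells can leave rhythms more damped and phase about an hour later. After three, you might be unable to fit a quarter of your seedlings.

Finish entrainment on the growth plates. Transfer at about six days old, late in the light period, and start recording that dusk. Give every genotype the same timing. If you need several start dates, stagger both sowing and transfer.

Analyze a common window covering three or more cycles by FFT nonlinear least squares. Use the second circadian peak for phase and the standard deviation of period for precision. Report the percentage of seedlings that fail to fit. Then give each failure a relative amplitude error of 1 and average over all seedlings, with higher means indicating weaker rhythms. Otherwise, a poor genotype can look healthy because its worst seedlings vanish from the average.

This advice rests on one laboratory's work, mainly with CCR2:LUC, and the cause is unknown. To check your reporter, compare zero to three cycles in the wells, matching age at recording.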